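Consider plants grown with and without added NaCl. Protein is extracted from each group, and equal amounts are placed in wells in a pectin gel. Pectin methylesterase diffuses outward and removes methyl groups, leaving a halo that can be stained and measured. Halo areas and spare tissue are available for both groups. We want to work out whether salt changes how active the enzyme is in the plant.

Write activity as A = E × f(s), where E is enzyme amount and f(s) is activity per enzyme in ionic surroundings s. Halos grow with A.

Extraction replaces the wall's surroundings with the gel's. On a common plate, f therefore cancels, leaving A(treated)/A(control) = E(treated)/E(control). Stimulation of existing enzyme, which salt appears to cause, is invisible.

To expose f, hold E fixed: extract with 500 mM KCl instead of NaCl, then split each extract between gels with and without 100 mM NaCl. Since gels only approximate walls, also check the plants' pectin for de-esterification using the 2F4 antibody.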